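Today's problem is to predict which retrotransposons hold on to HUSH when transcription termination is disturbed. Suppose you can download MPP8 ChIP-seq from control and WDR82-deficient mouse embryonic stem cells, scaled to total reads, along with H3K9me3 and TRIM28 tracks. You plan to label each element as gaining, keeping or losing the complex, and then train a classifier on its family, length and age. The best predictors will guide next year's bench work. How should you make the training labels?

Your classifier will learn whatever the labels contain, so ask first what was measured. ChIP follows a protein, regardless of the complex it sits in, and MPP8 is a shared subunit. Take WDR82 away from mouse embryonic stem cells, and MPP8 signal, scaled to total reads, rises at HUSH-bound IAPEz elements. Meanwhile TASOR, a defining subunit, falls there. Label by MPP8 and you will file those elements under "gaining" when they belong under "losing". The model may then score very well by learning your mistake.

The first step, and the one that counts most, is to obtain TASOR profiles alongside MPP8 for both control and deficient cells. If you generate them yourself, tag endogenous TASOR to avoid its problematic antibodies.

Second, choose the training elements by binding of both subunits in controls. Don't select on the H3K9me3 track, because most TASOR peaks lack the mark and many MPP8-only sites carry it.

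Third, assign each label from the change in TASOR. Choosing genuine targets is not sufficient, since the troublesome IAPEz elements pass that test.

Fourth, examine LINE-1 and LTR elements separately, as pooling can cancel opposing changes. At HUSH-bound LINE-1 elements and H3K9me3-negative sites, which together account for most targets, MPP8 falls with TASOR and gives the correct direction.

Fifth, check your own cells at a few HUSH-bound LTRs. Run ChIP-qPCR for both proteins on the same chromatin with locus-specific primers, and compare conditions as percent input. TASOR going down while MPP8 holds or goes up tells you that MPP8 is misreporting the complex there.

Could the TRIM28 track spare you this work? The rising sites do coincide with TRIM28, and MPP8 possibly binds there with TRIM28 complexes. Use the overlap to flag suspect sites, but it cannot tell you how much HUSH they hold.

So if MPP8 is your only HUSH subunit, mark LTRs and TRIM28-bound sites as unresolved, and keep them out of training until TASOR supplies their labels.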